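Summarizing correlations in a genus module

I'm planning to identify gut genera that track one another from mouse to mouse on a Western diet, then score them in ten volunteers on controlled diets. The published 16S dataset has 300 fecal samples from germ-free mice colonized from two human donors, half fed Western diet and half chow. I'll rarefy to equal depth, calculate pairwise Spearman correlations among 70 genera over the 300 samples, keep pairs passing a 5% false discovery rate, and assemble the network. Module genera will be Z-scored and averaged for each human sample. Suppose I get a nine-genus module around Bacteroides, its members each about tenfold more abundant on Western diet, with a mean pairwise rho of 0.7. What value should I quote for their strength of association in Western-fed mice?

I picture what one of these bacteria experiences. It lives in a mouse eating either Western diet or chow, and its population is about ten times larger in the first case. The other eight genera respond likewise. Across all 300 samples, they will rise and fall together even if, among Western-fed mice, each varies independently of the rest.

Could that alone produce 0.7? If diet completely separates two equal groups, every genus has its Western samples in the upper half of the ranks and its chow samples in the lower half. That gives an expected Spearman correlation of about 0.75 with no association inside either group. A tenfold shift with roughly twofold scatter comes close to that separation, so diet could readily explain the whole value. The false discovery threshold offers no protection, because the pooled correlation is real. Wider scatter would leave more room for true covariation, but I can't recover that from these summaries.

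I also consider which community the bacterium arrived with. Genera that came in abundance from the same donor can correlate simply through that shared origin, even within one diet. With only two donors, this could be another large split, so restricting to Western-fed mice may not be enough.

I wouldn't quote 0.7, and no value for Western-fed mice can be given until it is recalculated. I expect it to be much lower, possibly near zero. I would use the 150 Western samples, calculate correlations within each donor group, and report the combined mean pairwise rho with an interval that respects shared cages and any repeated sampling of mice. I would also rebuild the network that way, since its membership may change. The existing nine-genus score might still track diet in the volunteers, but that would show a shared diet response without establishing that the genera track one another from mouse to mouse.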